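Anyone cutting single neurons from frozen sections would naturally assume that ethanol and xylene extinguish fluorescent labels. However, labels fused to proteins that thread repeatedly through the membrane keep glowing. Soluble versions do disappear, probably because they leak out of damaged cells.

Protein analysts have a comparable surprise. They dissolve tissue support layers with collagenase and still find collagen IV among the strongest signals, probably because its ends escape digestion. Each readout gets by on a portion that endures, so predicted losses can be too gloomy.

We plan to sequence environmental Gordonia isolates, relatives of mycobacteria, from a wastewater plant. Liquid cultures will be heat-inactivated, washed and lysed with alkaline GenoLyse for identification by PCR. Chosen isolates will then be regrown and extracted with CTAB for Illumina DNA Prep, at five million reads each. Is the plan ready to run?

It should work, but the regrowth is a workaround for damage that nobody has measured. Alkali takes the place of the solvents or enzyme, and tagmentable DNA is the signal presumed lost. We may therefore be doubling our culture work for nothing. Unlike the fluorescent label, this DNA has no anchor that we can choose, so we must test the whole procedure.

In tuberculosis cultures, purified GenoLyse extracts can match CTAB's sequencing results, by an unknown mechanism. Xpert buffer extracts fail even when yields are high, and PCR flags them. Gordonia needs its own pilot.

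1. Split one known culture between CTAB and GenoLyse, giving the latter ten minutes at 95°C.
2. Spin, and mix 190 µL of lysate with 19 µL of 3 M sodium acetate and 1 mL of cold ethanol.
3. Hold at −20°C for an hour, pellet, wash, dry and dissolve in 20 µL of water.
4. Clean with 20 µL of AMPure XP beads.
5. Amplify a Gordonia target of about 600 bp, then compare mapping and depth before dropping regrowth.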